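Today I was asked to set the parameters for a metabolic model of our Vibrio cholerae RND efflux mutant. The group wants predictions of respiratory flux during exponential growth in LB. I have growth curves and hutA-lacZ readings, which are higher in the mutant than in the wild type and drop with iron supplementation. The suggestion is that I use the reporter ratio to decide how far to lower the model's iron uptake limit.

Lowering that limit could build a nonexistent shortage into every prediction. In LB, efflux loss raises hutA through CpxR while other Fur targets stay unchanged. The supplementation result cannot help me, because iron switches Cpx off too, as does blocking siderophore synthesis. I will request mutant-to-wild-type ratios for irgA, tonB1, vibF and hutA, with and without cpxR in both strains. Several increases that survive the deletion would justify modeling iron limitation. A lone, CpxR-dependent increase would not. Meanwhile, I will leave the limit alone and mark iron status as undetermined.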